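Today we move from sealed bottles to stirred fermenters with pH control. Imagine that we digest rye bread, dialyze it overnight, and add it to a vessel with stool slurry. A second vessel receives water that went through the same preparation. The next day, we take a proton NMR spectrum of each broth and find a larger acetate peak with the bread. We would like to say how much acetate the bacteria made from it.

Those two spectra cannot tell us. Acetate from the bread can survive even lengthy dialysis, and it gives the same peak as bacterial acetate. The water vessel never contained bread, so subtracting it leaves that contribution in your answer. Your large peak might even have been shrinking all night.

Draw a sample from each fermenter the moment you inoculate it. Subtract that concentration from the same fermenter's final one, and then subtract the water vessel's change from the bread vessel's change. That gives the bread's net effect. When you change breads, measure the start again.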